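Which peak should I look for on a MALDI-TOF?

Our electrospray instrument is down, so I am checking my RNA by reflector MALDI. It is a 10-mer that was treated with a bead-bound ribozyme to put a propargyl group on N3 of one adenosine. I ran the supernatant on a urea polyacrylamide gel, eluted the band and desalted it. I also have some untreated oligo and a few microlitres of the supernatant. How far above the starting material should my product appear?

Best answer: Look 28.03 Da higher. Propargylation itself adds 38.02 Da, but at N3 it lets water open the adenine ring (+56.03), and the resulting formamide loses its formyl group. After a denaturing gel, conversion appears essentially complete, whichever spectrometer you use.

Spot the untreated oligo, desalted supernatant and eluted band side by side. Expect shifts of 0, +38 and +28 Da, respectively. The final aminoimidazole keeps its alkyne, so confirm it by copper-catalysed clicking with biotin azide and a gel shift. A digest monitored at 260 nm could easily miss it.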